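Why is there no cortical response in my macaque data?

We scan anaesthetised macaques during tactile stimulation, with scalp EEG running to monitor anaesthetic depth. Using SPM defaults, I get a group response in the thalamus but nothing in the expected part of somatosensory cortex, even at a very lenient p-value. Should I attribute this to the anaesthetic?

Best answer: Check first that SPM included that cortex. EEG leads may darken nearby tissue, and any voxel failing the default cutoff, 80% of global mean intensity, in any animal vanishes from the group test. Changing p cannot help. Overlay every mask on the anatomy and compare gaps with each animal's mean functional image and lead positions. If signal remains there, reduce the masking threshold, supply an explicit macaque brain mask, rerun both levels and confirm inclusion. If usable signal is gone, call the area not assessable.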